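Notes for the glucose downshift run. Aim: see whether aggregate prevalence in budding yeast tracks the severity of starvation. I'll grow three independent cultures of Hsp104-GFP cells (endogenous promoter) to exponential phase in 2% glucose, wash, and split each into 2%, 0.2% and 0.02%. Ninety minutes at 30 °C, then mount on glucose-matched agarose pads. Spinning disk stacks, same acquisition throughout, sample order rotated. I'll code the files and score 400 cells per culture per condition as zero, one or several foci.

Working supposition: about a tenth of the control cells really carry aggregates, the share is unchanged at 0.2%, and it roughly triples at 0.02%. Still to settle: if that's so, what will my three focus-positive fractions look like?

I'm counting visible foci, so I need to ask whether an aggregate is equally visible in all three conditions. The HSP104 promoter responds to glucose limitation, so the reporter could brighten even at 0.2%, revealing faint deposits or burying them in background. To fake a doubling there, though, I'd have to be missing about half the aggregate-bearing controls. Hsp104 is already abundant enough to mark deposits in unstressed cells, extra protein raises the diffuse signal too, and slowed translation and GFP maturation limit the gain over ninety minutes. I'd expect brighter cells and a few changed borderline calls.

I also wonder whether 0.2% runs out. At an OD of around 0.5, I roughly estimate consumption of 1 g/L from the 2 g/L supplied, so only a dense culture would starve outright. The 0.02% culture may well exhaust its glucose, but that preserves the order of severity, and the matched pads avoid a return to rich conditions during prompt imaging.

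If my supposition holds, I expect roughly 10% focus-positive cells at 2%, 10% at 0.2% and 30% at 0.02%, or about 40, 40 and 120 of each 400 scored.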